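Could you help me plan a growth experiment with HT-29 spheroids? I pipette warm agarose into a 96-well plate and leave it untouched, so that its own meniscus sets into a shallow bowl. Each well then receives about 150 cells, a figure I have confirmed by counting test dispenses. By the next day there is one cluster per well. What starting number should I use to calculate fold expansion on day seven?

A seeded count equals a spheroid's starting count only when all the cells gather. Pulling a solid mold out of agarose can roughen the walls enough to hold cells back for days, making that count an upper bound. Your bowls set as a free liquid surface, however, and nothing was pulled out of them, so that damage does not arise.

Use 150 cells. Keep the suspension stirred while plating, count the cells per spheroid on day seven, and divide by 150. Report the mean expansion, standard deviation and number of wells.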